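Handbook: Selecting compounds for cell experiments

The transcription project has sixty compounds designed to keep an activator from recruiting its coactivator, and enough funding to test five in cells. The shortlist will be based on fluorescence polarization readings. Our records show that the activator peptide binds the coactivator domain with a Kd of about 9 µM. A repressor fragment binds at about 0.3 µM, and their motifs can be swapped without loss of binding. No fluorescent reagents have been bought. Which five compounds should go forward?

Base the shortlist on displacement of labeled repressor. A labeled activator would need about 9 µM protein for half binding. That much protein soaks up potent compounds, making the best ones look weaker and more alike. The dye might also make the activator insoluble.

1. Review the evidence for a common site. Interchangeable motifs are a good sign, and shared key residues or mutations that disrupt both interactions add support. Overall similarity is not required.

2. Order the repressor with a dye, provided it looks likely to stay soluble, and keep its tested boundaries. Order the activator unlabeled. The tracer only has to report occupancy of the site, so choose it for affinity and solubility.

3. Confirm that the tracer dissolves, then measure its Kd by protein titration. Use a domain with an exposed site, since inhibitory segments in larger constructs can hide it.

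4. Calculate total protein as P = Kd × f/(1 − f) + f × L, where L is total tracer and f is the fraction bound. Aim for f = 0.5, which balances signal against ease of displacement.

5. Titrate unlabeled activator to roughly twenty times its expected inhibition constant, about 180 µM. Continue only if polarization falls sigmoidally toward the free-tracer value. This connects the readout to the interaction you want blocked and supplies the positive control.

6. Check the peptide affinities without labels. Methods can disagree severalfold, so take working concentrations from your polarization curve and revalidate them in plates with DMSO.

7. Titrate the compounds and rank them by inhibition constants fitted to the full competitive equilibrium. IC50 values overstate these constants.

8. Test the leaders in an activator pull-down, and advance the best five that pass. Displacing the repressor does not prove identical contacts. Activator-selective compounds may be missed, and those chosen may block both partners in cells.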